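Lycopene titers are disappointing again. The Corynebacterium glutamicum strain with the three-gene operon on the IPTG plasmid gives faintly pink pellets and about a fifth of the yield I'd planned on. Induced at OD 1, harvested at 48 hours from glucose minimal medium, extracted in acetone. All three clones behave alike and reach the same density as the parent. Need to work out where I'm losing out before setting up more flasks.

My best bet is that the cells are converting your lycopene onward. Unless your parent lacks crtEb, its native pathway turns lycopene into yellow decaprenoxanthin. Deleting crtEb, usually along with crtYe and crtYf, is the standard fix. Scan an extract before growing anything: lycopene peaks near 445, 472 and 503 nm, whereas decaprenoxanthin peaks near 415, 440 and 470 nm.

If that route is already blocked, precursor supply is the likeliest limit. Overexpress dxs and idi, and consider deleting the repressor crtR to raise the native carotenoid enzymes.

Weak operon expression comes next, and would fit the lack of a growth penalty. Check that each gene has a good ribosome binding site, then compare 0, 0.1 and 1 mM IPTG added at inoculation, sampling at 24 and 48 hours. If color rises with dose, expression is limiting. A flat response calls for RT-qPCR or a protein gel to separate failed induction from precursor shortage.

Extraction could be costing you too, although pale pellets suggest mainly low production. It's the quickest thing to exclude, so bead-beat a spare pellet and extract with 7:3 methanol and acetone at 60 °C, repeating until it is colorless. Add about 0.05% BHT, work in dim light and read promptly, because lycopene oxidizes readily. Run the parent alongside so native pigment doesn't inflate your titer.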